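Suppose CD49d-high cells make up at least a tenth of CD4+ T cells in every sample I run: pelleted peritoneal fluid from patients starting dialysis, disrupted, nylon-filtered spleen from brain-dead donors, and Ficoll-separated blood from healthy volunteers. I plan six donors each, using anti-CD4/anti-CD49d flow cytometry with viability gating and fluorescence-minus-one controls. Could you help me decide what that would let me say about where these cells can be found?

Let's draw three columns, for peritoneal fluid, spleen and blood, each with six donors at 10% or more. We're making a claim about presence, so we need to ask whether anything could put these cells in a column where they don't belong.

First, are we counting T cells? Monocytes and macrophages can carry both CD4 and CD49d, and we have no CD3 in the panel. However, they are generally dimmer for CD4 and higher in scatter, so an ordinary gate on live, single, CD4-bright lymphocytes removes most of them. The remainder would have to fill about a tenth of that gate to create the result, which is unlikely. CD3 would be useful confirmation, but the conclusion doesn't hinge on it.

Second, could the peritoneal and splenic cells simply come from blood? Catheter placement can cause bleeding, and spleen always contains some blood. But blood has roughly one CD4+ T cell per several thousand red cells, so enough to dominate a peritoneal sample would generally leave a conspicuously bloody pellet, and that would need to happen in all six patients to erase the finding. In spleen, the tissue's own lymphocytes greatly outnumber those in residual blood. Neither is a likely explanation.

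So we can say that CD49d-high CD4+ T cells are found in all three sites, making up at least a tenth of CD4+ T cells in the peritoneal fluid of the patients starting dialysis, the spleens of the brain-dead donors and the blood of the healthy volunteers we sampled. They are therefore not confined to the peritoneal cavity, and their presence in healthy blood shows that they don't require kidney failure or brain death to arise. We'd keep the claim to presence, since this design doesn't establish tissue residence, shared function or preferential enrichment at any site.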